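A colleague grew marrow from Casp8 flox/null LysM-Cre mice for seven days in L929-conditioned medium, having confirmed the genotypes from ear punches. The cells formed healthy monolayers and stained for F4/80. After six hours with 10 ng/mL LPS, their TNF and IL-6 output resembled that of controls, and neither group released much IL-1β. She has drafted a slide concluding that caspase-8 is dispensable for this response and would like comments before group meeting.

The conclusion is premature, because nothing shows that these macrophages lack caspase-8. Ear punches establish the inherited genotype, and cells that evade Cre still express F4/80. She should first run deletion PCR and a caspase-8 immunoblot on the cultured cells.

Her design may actually favor such escapers. Early progenitors require caspase-8, and leaving just one allele to excise could make them lose it at a fatal stage. L929 medium adds an uncertain supply of M-CSF.

For the repeat, she should change both factors, using flox/flox LysM-Cre donors and 100 ng/mL recombinant M-CSF, with Cre-negative flox/flox littermates for comparison. She should not automatically add necrostatin-1 or remove Ripk3. Cells can be obtained without either, and both could produce another falsely negative answer.

Properly deleted cultures should make more TNF and IL-6 and secrete IL-1β without an ATP pulse. She should measure LDH too, as they die more readily.

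The selection mechanism is only proposed, and this approach has a mixed record across laboratories. A small batch should pass yield and deletion checks before she scales up.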